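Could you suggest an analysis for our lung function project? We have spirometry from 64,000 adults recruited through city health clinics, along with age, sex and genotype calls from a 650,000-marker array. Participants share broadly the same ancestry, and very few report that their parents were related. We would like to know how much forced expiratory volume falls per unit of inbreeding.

Use F_ROH: sum each person's autosomal runs of homozygosity over 1.5 Mb and divide by 3,000 Mb. Regress expiratory volume on it, with age, sex and ten principal components.

The responsible recessive variants appear mostly rare, and long runs make them homozygous even when untyped. The frequency-based F_UNI also counts chance homozygosity at common SNPs. That noise shrinks its slope to roughly var(F_ROH)/var(F_UNI) of the F_ROH slope, a particularly heavy loss in outbred cohorts like yours.

Findings differ between labs, so fit both together and check that F_ROH carries most of the effect.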